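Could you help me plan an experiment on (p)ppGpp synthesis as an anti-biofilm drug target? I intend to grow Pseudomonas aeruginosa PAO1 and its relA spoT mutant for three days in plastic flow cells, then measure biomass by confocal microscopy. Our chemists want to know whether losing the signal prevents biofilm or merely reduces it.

Expect structured parental biofilm and mutant aggregates, often containing dead or filamentous cells. One image cannot answer your chemists, because those aggregates might be loose or delicately attached.

At growth flow, watch marked fields of each strain for drift and take z-stacks. Flush both equally, well above that flow without damaging the parent, and image the same places. Give both mutant-to-parent biomass ratios if flushing lowers the value.

Tell the chemists the defect is partial only if residue stays put. If it washes off, write "easily dislodged" for previously stationary clumps instead of claiming that biofilm was prevented.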